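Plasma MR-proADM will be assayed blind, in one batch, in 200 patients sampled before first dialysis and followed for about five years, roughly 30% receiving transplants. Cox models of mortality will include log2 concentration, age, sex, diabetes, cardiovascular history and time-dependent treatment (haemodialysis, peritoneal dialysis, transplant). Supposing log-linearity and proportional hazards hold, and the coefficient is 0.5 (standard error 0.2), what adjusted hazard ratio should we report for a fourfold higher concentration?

We will report an adjusted hazard ratio of about 2.7 for a fourfold higher concentration, with a 95% confidence interval of about 1.2 to 6.0.

A fourfold increase is two doublings, or two units on the log2 scale. The log hazard ratio is therefore 2 × 0.5 = 1.0, with a standard error of 0.4. Exponentiating 1.0 gives 2.72, and exponentiating 1.0 ± 1.96 × 0.4 gives limits of 1.24 and 5.95. The corresponding ratio per doubling is 1.65. Under log-linearity, these figures apply from any starting concentration within the observed range.

Because roughly 30% of patients will receive transplants, and recipients tend to be healthier, we considered whether keeping them in follow-up could distort the estimate. That would happen if their lower mortality were credited to the peptide, or if time spent waiting were counted as transplanted time. The time-dependent variable deals with both: patients count as on dialysis until the day of transplantation, and their later change in risk is assigned to treatment. A markedly different peptide association after transplantation would make the coefficient an average, but the assumed model has a constant ratio. Censoring at transplantation would discard follow-up and selectively remove fitter patients, so we will retain them.

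We will read the result as a prognostic association: among patients alike in age, sex, diabetes, cardiovascular history and current treatment, a fourfold higher predialysis MR-proADM corresponds to about 2.7 times the hazard of death.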